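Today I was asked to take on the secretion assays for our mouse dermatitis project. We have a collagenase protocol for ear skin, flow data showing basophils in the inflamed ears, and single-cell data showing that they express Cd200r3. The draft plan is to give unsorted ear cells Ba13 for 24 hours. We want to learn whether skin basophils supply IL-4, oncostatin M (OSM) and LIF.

These basophils will have been through an enzyme digest, and our only evidence for Ba13's target is RNA. In digested lung, basophils carry that same transcript, yet 1 µg/mL Ba13 can release none of these cytokines detectably, while the anti-FcεRIα antibody MAR-1 induces all three without priming. The reason is unknown, though epitope loss, weak crosslinking and tissue-specific signaling are candidates. The evidence is thin, other labs' findings are mixed, and skin may differ, so I need a pilot with both antibodies.

1. I will digest the ears by our protocol, filter at 70 µm and count basophils. As a reference, I will digest perfused, minced lung in supplemented DMEM with 1.6 mg/mL collagenase IV and 100 µg/mL DNase I for 45 minutes at 37°C, passing it through an 18-gauge needle at 30 minutes, then filtering and lysing red cells.

2. I will seed 96-well plates with one million cells per well in 200 µL DMEM with serum.

3. My main stimulus will be MAR-1 at 1 µg/mL. Neighboring wells will get Ba13 at that dose, matched isotypes or medium alone. Inflamed and healthy ears each need their own controls.

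4. I will take supernatants for ELISA at 3 hours. In lung, spontaneous release is lower then, and the LIF rise is gone by 24 hours. Separate 24-hour wells can address persistence.

5. I will count IL-4 above isotype as activation. If MAR-1 works and Ba13 does not, I should suspect the stimulus before cell numbers or kit sensitivity.

6. I will stain for c-Kit among FcεRIα-positive cells, since skin is rich in mast cells that could also respond. MAR-1 binds some Fcγ receptors too, and neutrophils may contribute OSM. Before naming basophils as the source, I will have to deplete or purify them.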